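A health statistician would naturally assume that counting every inpatient gives a fair heart attack death rate. But some countries bill deaths in the emergency department as outpatient visits, so those patients vanish from the count and survival looks better than it is. More generally, even a complete census misleads if entry to it depends on the thing being studied.

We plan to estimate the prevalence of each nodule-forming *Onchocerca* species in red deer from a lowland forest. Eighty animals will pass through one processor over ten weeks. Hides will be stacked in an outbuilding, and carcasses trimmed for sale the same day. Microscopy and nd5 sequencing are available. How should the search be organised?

Processing splits each deer for commercial reasons, and searching just one part risks omitting a distinct group of worms.

- **The billing rule** matches skinning.
- **The inpatient list** matches the hide, which retains *O. jakutensis* nodules.
- **The emergency records** match the carcass.
- **The omitted deaths** match *O. flexuosa* nodules, most of which stay in the back-muscle fascia.

Searching every stacked hide would thus understate *O. flexuosa*, perhaps to zero. Statisticians can align countries by excluding same-day stays everywhere, but uniform omission cannot give us each species' prevalence. We have to retrieve the missing cases by inspecting both surfaces.

Select deer without regard to visible lumps, and examine them at skinning, before any trimming. Pair each hide with its carcass. Cover the inner hide, particularly the lower back and thighs, and the carcass fascia from shoulder blades to sacrum, plus the thighs. Note where each nodule lies, but name its worm by morphology and sequence, since position alone is unreliable.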